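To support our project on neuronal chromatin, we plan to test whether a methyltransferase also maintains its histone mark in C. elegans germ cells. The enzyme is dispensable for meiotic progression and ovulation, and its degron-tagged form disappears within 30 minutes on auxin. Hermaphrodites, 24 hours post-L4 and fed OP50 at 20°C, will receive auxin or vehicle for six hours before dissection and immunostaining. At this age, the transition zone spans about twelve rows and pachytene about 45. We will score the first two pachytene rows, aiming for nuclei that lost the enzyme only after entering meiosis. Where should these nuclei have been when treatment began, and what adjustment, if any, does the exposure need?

The starting position follows from the distance travelled during treatment. In young adult hermaphrodites at 20°C, meiotic nuclei move proximally at roughly one cell row per hour, a remembered approximation rather than a measurement for this strain. With a twelve-row transition zone, the first two pachytene rows lie 13 and 14 rows beyond meiotic entry. Six hours earlier, those nuclei would have been near rows 7 and 8, in the middle of the transition zone. Allowing 30 minutes for degradation places enzyme loss about half a row farther on, leaving some five and a half hours without it.

The main risk is that faster movement would put their starting position in the premeiotic region, where replication could dilute the mark and mimic a maintenance defect. That would require covering about thirteen rows in five and a half to six hours, more than twice the usual rate. Even at one and a half rows per hour, the nuclei would have started at rows 4 and 5, so misplacing a zone boundary by a row or two would not change the assignment. Meiotic S phase precedes the transition zone and would already be complete.

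Depletion could also upset the estimate by changing germline flow, but the enzyme is dispensable for both meiotic progression and ovulation. Fed animals at this age still have sperm and ovulate steadily, so there is no reason to expect unusual transit. Slower movement would, in any case, place the starting position later in meiosis.

The scored nuclei should thus have been in the mid transition zone, in leptotene or zygotene, when auxin was applied. There is little risk that they lost the enzyme before entering meiosis, and the six-hour exposure needs no adjustment.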